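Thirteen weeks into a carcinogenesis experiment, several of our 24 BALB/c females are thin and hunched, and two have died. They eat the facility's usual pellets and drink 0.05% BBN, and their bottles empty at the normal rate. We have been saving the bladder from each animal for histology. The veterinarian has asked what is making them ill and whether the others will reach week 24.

Start with the route of exposure. BBN metabolites travel in urine, passing the renal pelves and ureters before reaching the bladder. Which lining becomes malignant depends on strain, sex and diet.

In chow-fed BALB/c females, roughly 85–90% of evaluable animals develop upper tract urothelial carcinoma by weeks 17–20, whereas no more than about a fifth develop bladder cancer. Invasion can start around two months. It follows that invasive cancer of the pelvis or ureter best explains illness at week 13, and that a clean bladder cannot exclude a cancer death.

Tell the veterinarian to expect more losses before week 20. Euthanize animals that reach humane limits, and bring the harvest forward to about week 17. From every mouse, dead ones included, section both kidneys through the pelvis, both full ureters and the bladder, however normal they look. Keep the same pellets, since changing food can change the tumor site.

This cause of death is an inference from sparse evidence. Accept it when sick mice show upper tract invasion alongside normal drinking, and look elsewhere if they do not.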